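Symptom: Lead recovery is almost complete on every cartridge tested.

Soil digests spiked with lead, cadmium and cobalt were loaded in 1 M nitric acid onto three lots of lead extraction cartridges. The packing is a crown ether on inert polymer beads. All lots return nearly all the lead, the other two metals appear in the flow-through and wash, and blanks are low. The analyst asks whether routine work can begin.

The usual approach is to accept good spike recovery and clean separation, which can mislead when the claim is that a DNA sequence recognises lead. In dilute buffer or dilute monovalent salt, DNA sorbents hold divalent metals regardless of sequence, so they need a medium that suppresses this background and a control DNA cartridge.

This packing is a crown ether and contains no DNA, so that concern does not apply. Accept the results, keep the nitric acid loading conditions, and begin routine work with normal blanks and reference materials. No magnesium is needed.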